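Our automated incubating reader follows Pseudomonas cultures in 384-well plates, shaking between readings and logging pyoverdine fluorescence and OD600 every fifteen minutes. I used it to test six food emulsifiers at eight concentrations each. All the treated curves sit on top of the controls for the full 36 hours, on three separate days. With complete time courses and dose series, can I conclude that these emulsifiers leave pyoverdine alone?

The usual approach is to trust a negative once enough doses and time points agree, but all those readings inherit the conditions inside a tiny well. Poor oxygen supply there may cap pyoverdine output, leaving inhibition invisible however often you measure.

Take all six emulsifiers into shake flasks at their top growth-neutral screened doses. Use 10 mL of your medium in 100 mL Erlenmeyers at around 180 rpm. Start the reader from the same inocula, matching solvent and temperature, with solvent controls and biological triplicates in both systems.

Choose sampling times by growth phase, since flasks may run ahead. Measure supernatant fluorescence, correct it with emulsifier-only blanks, and normalize to density. For each system, divide treated by control to get R and its confidence interval. Percent reduction is 100 × (1 − R).

If only the flasks respond, report both results and repeat your dose series there. That would not prove oxygen is responsible, since mixing, dispersal, and sorption to plastic also differ. If both exclude a meaningful change, report that and name the conditions.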